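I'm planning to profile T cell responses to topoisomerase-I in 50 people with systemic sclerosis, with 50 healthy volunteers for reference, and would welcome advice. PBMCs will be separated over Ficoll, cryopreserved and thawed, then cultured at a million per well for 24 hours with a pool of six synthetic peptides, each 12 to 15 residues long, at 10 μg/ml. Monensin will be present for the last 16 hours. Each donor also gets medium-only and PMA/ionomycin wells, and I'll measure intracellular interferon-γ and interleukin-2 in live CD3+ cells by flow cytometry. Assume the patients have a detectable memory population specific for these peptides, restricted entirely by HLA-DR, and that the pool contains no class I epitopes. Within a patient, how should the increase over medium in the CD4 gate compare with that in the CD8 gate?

Let's draw the peptide well beside the medium well. Peptides of 12 to 15 residues can load onto HLA-DR on monocytes and B cells with little or no processing. We have eight hours before monensin for presentation and activation to begin, and then sixteen to trap cytokine. HLA-DR presents to CD4 cells, and we have assumed there is nothing for class I to present.

Now, what differs between our wells besides the epitopes? One contains synthetic material, along with its solvent and any impurities. Could that stimulate cells regardless of sequence? Short peptides are not general mitogens, and at 10 μg/ml we are at an ordinary dose. To mislead us, a contaminant would have to induce cytokine in about as many T cells as the specific response does. That is unlikely with clean peptides, and a broadly stimulating batch should also show up in the healthy volunteers. We should match any DMSO in the medium well, and an irrelevant peptide pool would be a reasonable extra check.

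Subtraction also won't cancel bystander activation, because cytokines released by responding CD4 cells are present only in the peptide well. Could they switch on CD8 cells? Some memory CD8 cells make interferon-γ in response to IL-12 and IL-18, but we are starting from rare responders, and monensin curtails secretion after eight hours. Any spillover should be small, particularly for interleukin-2, which depends more strictly on antigen recognition.

So within a patient, we expect a clear increase over medium in the CD4 gate, probably a fraction of a percent of cells making interferon-γ, interleukin-2 or both, and little or no increase in the CD8 gate. We subtract each gate's own background, and a good CD8 response to PMA/ionomycin confirms that those cells could have responded.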